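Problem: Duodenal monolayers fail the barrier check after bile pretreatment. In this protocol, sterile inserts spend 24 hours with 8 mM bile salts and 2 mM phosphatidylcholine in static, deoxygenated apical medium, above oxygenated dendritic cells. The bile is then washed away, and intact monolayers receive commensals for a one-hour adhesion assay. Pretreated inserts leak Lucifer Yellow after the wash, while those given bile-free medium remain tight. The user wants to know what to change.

The likely cause is bile injury, and the remedy is to reduce the exposure. Damage in sterile wells can be a poor guide when the real experiment holds bile and live commensals together under hypoxia, since each may offset the other's harm. Here the bile is removed before any bacteria arrive. The cells must survive it alone, so an ordinary bile-only titration is the right test.

Check the stock concentration, then treat sterile inserts with 0, 1, 2, 4 and 8 mM bile salts, keeping the 4:1 ratio to phosphatidylcholine. Retain the dendritic cells, timing, washes and apical hypoxia, because tolerance in air can overstate tolerance at low oxygen.

Measure dye permeability and perform live/dead staining, as actin staining can make a dead layer look sound. Use the dose nearest your target that stays within the replicate variation of the 0 mM inserts. If no useful dose passes, shorten the pretreatment and test again. Discard leaky inserts, because bacteria may stick to exposed matrix and distort the adhesion counts.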